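An immunologist might assume that two bead coatings are equally effective if white blood cells readily engulf both from a pipette. In a shaken suspension, though, antibody-coated beads mostly go in while many complement-coated beads stay outside. The pipette possibly supplies enough contact to compensate for the poorer signal.

Prostate cancer cells on a hormone receptor blocker offer a second example. Knocking down the receptor delays their clustering of RNA under mild stress, but not under severe stress, which probably overrides its contribution. Pressed hard enough, unequal systems respond alike.

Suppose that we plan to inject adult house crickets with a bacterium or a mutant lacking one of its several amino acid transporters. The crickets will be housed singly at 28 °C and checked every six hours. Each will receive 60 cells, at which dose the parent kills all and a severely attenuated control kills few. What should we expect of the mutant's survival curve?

The inoculum presses on the cricket as the pipette and the stress press on cells, and the mutant is the potentially weaker contender. If its handicap is small, its curve may well overlap the parent's, inviting the mistaken verdict that the transporter does nothing. This is a suspicion for crickets, but in flies just 30 cells can hide attenuation evident at 10, probably by overwhelming host defenses.

Overlap at a fully lethal dose cannot establish dispensability, and a successful severe control does not change that. Reduce the parent's dose by threefold steps until 5–10% of crickets survive. Compare strains at this dose and the step above, using over 50 animals per group, plate-verified inocula and extended observation. A small contribution should emerge as slower killing or more survivors at the lower dose.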